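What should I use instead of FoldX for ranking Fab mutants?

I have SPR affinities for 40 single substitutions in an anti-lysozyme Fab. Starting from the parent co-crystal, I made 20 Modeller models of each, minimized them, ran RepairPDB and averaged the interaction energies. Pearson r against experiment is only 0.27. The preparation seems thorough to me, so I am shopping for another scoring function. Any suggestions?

Best answer: Your 0.27 belongs to Modeller plus FoldX, and you don't yet know which to blame. RepairPDB leaves the backbone alone, minimization only adjusts things locally, and averaging won't cancel a mistake that all twenty models make.

Generate twenty per mutant, and for the parent, in Rosetta from that same crystal. Minimize, repair and average exactly as before, then correlate with RT ln Kd. That swap alone might double r. Support for this is limited, so bootstrap the difference over mutants and check it on fresh ones before settling on a combination.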